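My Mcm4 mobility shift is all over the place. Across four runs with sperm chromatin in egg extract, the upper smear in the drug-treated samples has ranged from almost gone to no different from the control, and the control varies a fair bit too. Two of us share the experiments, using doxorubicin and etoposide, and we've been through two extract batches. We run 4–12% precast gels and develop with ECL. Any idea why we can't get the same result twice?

My best bet is that the drug goes in at different stages of nuclear assembly. Etoposide added with the sperm can trap topoisomerase II on decondensing chromatin, stunt nuclei and lower Cdc7 binding, probably letting checkpoint-driven dephosphorylation erase the shift. Added at 30 minutes, it can leave the shift normal. This varies between labs, so compare additions at 0, 15 and 30 minutes, checking nuclear size and chromatin-bound Cdc7.

That wouldn't explain the variable control, so also sort your four runs by batch, operator and drug, then consider these causes in order:

- Extract timing may differ, so you sample different stages of S phase. Use one batch, a fixed temperature and the same sperm concentration, and sample at 30, 45, 60 and 90 minutes, with Cdc45 marking initiation.
- Phosphates may be lost during isolation. Share one cold buffer containing 1 µM microcystin-LR, and put pellets straight into sample buffer.
- The drugs aren't interchangeable. Doxorubicin intercalates and can disrupt nuclear assembly, so troubleshoot with etoposide alone, using single-use aliquots. Standardise on adding it once nuclei have formed, at about 30 minutes, and confirm checkpoint activation separately.
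- Gradient gels compress the shift, and ECL makes smears depend on exposure. Run a 6 or 7% gel for longer and quantify shifted over total Mcm4, ideally by fluorescence.

The quickest handling test is to split one control and one treated reaction between you, process them separately and run everything on one gel. Disagreement points to handling, while agreement points back to the extract or reaction setup. Include a lambda phosphatase sample, washed free of inhibitors, to mark the unshifted position. If the smear still resists quantification, try a Phos-tag gel.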